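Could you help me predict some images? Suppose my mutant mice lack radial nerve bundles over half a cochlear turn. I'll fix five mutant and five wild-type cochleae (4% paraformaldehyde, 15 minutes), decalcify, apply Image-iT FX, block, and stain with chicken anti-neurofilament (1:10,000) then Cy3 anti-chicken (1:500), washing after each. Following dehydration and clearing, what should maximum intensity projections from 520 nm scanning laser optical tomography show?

The sizes are in your favour. Half a mouse cochlear turn spans roughly 1 to 2 mm, radial bundles are tens of micrometres wide, and whole-cochlea tomography should resolve roughly 10 to 20 µm. Neighbouring bundles may merge, but the gap will span dozens of resolution elements.

Autofluorescence or stray secondary could outline the spiral and suggest nerves where none exist. To conceal the defect, though, that background would need to approach the brightness of labelled bundles and mimic their radial pattern. Fifteen minutes of fixation adds little fluorescence, Image-iT FX, blocking and washing limit sticking, and 520 nm excites Cy3 at roughly half its peak efficiency or better. Densely packed neurofilament should stand well above a smooth glow.

Antibody supply and penetration could instead create a false gap. A 1:10,000 dilution gives roughly 1 µg/mL from a 10 mg/mL IgY stock, reasonable for these high-titre antibodies. Diffusion through a few hundred micrometres of decalcified tissue takes hours to days, which ordinary whole-mount incubations with detergent accommodate. Any shortfall would dim deep structures in both genotypes, rather than remove one sector only in mutants.

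Expect wild-type projections to show a bright central nerve and a continuous spiral fan of radial bundles extending towards the organ of Corti. Mutants should show a dark sector of about 180° in that fan, with labelled bundles on either side and a faint tissue outline remaining. Other turns can overlap the gap in a single projection, so rotate the view or project the affected turn alone.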